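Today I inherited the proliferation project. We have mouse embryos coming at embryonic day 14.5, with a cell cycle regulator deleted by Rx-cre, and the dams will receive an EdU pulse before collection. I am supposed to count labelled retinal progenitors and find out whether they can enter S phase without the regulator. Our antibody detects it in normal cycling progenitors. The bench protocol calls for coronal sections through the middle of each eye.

I could end up counting division in cells that never lost the gene. Rx-cre may delete fully only on the nasal side, which central coronal sections would largely miss. That pattern has thin support, so I will first map the protein in our own oriented retinas. If it holds, I will track left and right, cut horizontally to span the nasotemporal axis, and compare nasal EdU fractions with matched control fields, keeping temporal values apart. I will also co-stain for the regulator, since EdU-positive cells that retain it escaped deletion.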